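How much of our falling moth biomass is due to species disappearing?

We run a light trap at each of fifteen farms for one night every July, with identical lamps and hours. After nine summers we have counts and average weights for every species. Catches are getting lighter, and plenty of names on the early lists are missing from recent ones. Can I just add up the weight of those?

Best answer: That sum includes moths missed by chance. Randomly divide each night's individuals into halves A and B. Total the biomass of species present in one but absent from the other, separately for each direction. This is your apparent loss after zero years. Repeat between summers with those same halves (A to A, B to B), and see whether losses grow beyond it as the gap lengthens. Shuffling pooled years instead would build real decline into the baseline. Halving has had little validation, so check it against duplicate traps if possible.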